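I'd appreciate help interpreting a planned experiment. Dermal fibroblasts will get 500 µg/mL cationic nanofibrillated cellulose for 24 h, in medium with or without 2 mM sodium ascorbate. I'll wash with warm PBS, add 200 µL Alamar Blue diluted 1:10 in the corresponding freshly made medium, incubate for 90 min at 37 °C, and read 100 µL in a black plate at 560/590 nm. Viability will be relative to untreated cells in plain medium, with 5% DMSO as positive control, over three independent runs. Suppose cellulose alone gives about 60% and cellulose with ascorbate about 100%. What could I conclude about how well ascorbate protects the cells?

Let's follow what is in the well when we read it. Alamar Blue reports the reduction of resazurin to fluorescent resorufin, and we normally credit that to cells. But we're making up the dye in the corresponding fresh medium, so the ascorbate wells get a new 2 mM dose of a reducing agent that can convert resazurin directly. The PBS wash doesn't help, because we add the ascorbate back afterwards.

Could that be big enough? The dye is present at roughly tens of micromolar, so ascorbate is in large excess, with 90 minutes at 37 °C to react. Healthy cells usually convert only part of the dye in that time, so modest chemical conversion could supply the whole 40-point gap. Our plain-medium reference and DMSO control wouldn't reveal it. We could get 100% with the cells just as damaged as before.

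So we can't conclude from this result that ascorbate protects, let alone completely. The signal is likely to be inflated, and any real protection is mixed in with that. We should wash all wells and use the same ascorbate-free medium for the dye step. Let's also run cell-free dye wells with and without ascorbate to size the interference, and cells given ascorbate alone to capture effects on growth or carryover. Then we compare each cellulose group with its matching cellulose-free control. If the rescue persists and a live-cell count agrees, we can call it protection.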